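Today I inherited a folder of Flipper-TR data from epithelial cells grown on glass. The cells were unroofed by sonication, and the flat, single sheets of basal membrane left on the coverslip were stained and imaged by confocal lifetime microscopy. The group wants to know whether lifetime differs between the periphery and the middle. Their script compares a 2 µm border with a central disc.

The script's border-minus-centre comparison is the one to use. My concern in an intact cell would be the elevated lifetime around its outline, apparently caused by unattached membrane, about 0.25 ns higher, sharing the focal volume with the attached surface. Unroofing has removed that second surface, so I have no reason to crop the border. I will run the script unchanged, take one difference per sheet, and average within each preparation. I will describe the outcome as a property of isolated sheets, which need not retain a living cell's tension.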